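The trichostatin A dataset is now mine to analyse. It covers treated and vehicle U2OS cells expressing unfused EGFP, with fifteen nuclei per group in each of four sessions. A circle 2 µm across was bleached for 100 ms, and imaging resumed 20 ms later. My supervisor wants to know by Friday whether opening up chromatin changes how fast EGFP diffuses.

What could move a fitted D? EGFP travels several micrometres in 100 ms, so assuming an instant bleach will underestimate it. Also, if one group has a few percent of sluggish molecules, their heavy bleaching could produce a difference despite identical fast diffusion. Whether free EGFP has that population is unsettled between labs, so I should look for myself.

I need a diffusion simulation with reflecting nuclear edges, 100 ms of bleaching and a 20 ms gap, matched to the first profile and normalised like my measurements. I will fit each group with the slow fraction f at zero, then plot mean residuals, watching the opening frames.

Where a misfit repeats, I will free f and both coefficients, trying several starts around 0.05, 50 µm²/s and 1 µm²/s and keeping the tail. Both pools must start uniform before the pulse, because one image cannot separate them. Unless the misfit goes away, I drop the extra pool.

Friday's figure will show fast D and f separately, bootstrapped by session. Any f is only descriptive, since photophysics can look similar.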